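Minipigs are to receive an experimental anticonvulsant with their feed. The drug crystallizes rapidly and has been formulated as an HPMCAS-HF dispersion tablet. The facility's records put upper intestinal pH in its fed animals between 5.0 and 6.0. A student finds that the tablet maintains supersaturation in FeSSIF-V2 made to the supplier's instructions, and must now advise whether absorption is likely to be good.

Test the tablet at pH 5.0, 5.5, 5.8 and 6.0 before giving any advice.

Question 1. Why is the existing curve insufficient?

The usual recipe has a pH of 5.8, so it leaves most of these animals' range unexplored. At 5.0–5.5, the polymer dissolves very little, and the drug has time to crystallize in the hydrated tablet. Reaching less acidic bowel later may not undo that.

Question 2. How should the student collect the missing data?

She should vary only the medium's pH and run triplicate five-hour tests at 75 rpm, including a crystalline formulation. Each vessel needs at least twice the crystalline solubility, Cs, measured at that pH. She then calculates S = C/Cs from dissolved concentration, C, and examines the remnants under a microscope.

Question 3. Which findings would argue against dosing with feed?

An S that never rises much above 1 at 5.0–5.5, with an unchanging control, signals possibly lower and much delayed exposure. Crystals reinforce the concern. This reasoning comes from scant monkey evidence, so it needs a fed/fasted crossover in minipigs.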